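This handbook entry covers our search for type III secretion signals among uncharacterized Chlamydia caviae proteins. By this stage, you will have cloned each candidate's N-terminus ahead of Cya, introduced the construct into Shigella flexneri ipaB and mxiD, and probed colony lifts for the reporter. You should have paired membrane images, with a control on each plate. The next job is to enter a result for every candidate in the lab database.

Retest in liquid culture every fusion that lacks an ipaB-only halo, and never enter "no signal" from a plate. Colony lifts can miss secretion despite good expression and working controls. Among strong candidates, even most halo-negative fusions may prove secreted, although other sets may yield far fewer.

1. **Accept halos found only in ipaB.** This strain secretes constitutively, whereas mxiD cannot, so the difference establishes a signal.
2. **Grow all other constructs to exponential phase in both strains.** Do not select them by prediction score, because software misses real signals. Include known secreted and non-secreted fusions for comparison.
3. **Separate pellets and supernatants, and immunoblot for Cya.** Concentrate supernatants about 25-fold relative to pellets before loading, because released protein is dilute.
4. **Reprobe each construct's samples.** Finding cAMP receptor protein only in the pellet excludes lysis. Finding IpaD in the ipaB supernatant proves that this transformant can secrete.
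5. **Weigh release against expression.** A trace from a very abundant fusion does not establish a signal. Compute (S/c)/(S/c + P), using unsaturated intensities S for supernatant and P for pellet. Set c to 25 if the supernatant lane represents 25 times as much culture as the pellet lane, and adjust it for other loadings. Compare with the reference fusions, since no cutoff is validated.
6. **Enter the call and its assay.** "Signal" requires a clear secreted share in ipaB alone. "No signal" covers expressed fusions with no release, or only a trace at very high expression. Failed expression, a failed control or mxiD release means "unresolved", because the test cannot be interpreted.
7. **Review negatives against start codons and orthologs.** We may have cloned the wrong segment, or the fusion may display its signal poorly.
8. **Limit claims about positives.** Check false positives with fusions from cytosolic C. caviae proteins. Recognition by Shigella does not demonstrate delivery into host cells.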